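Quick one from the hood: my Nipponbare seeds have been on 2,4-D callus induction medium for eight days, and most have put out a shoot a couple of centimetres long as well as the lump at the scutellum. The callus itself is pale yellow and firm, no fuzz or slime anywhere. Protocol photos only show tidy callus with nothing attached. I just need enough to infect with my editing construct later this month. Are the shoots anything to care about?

No, shoots are normal at eight days. The embryo still germinates on 2,4-D while the scutellum makes callus, and protocol photos usually show it after trimming. Firm and pale yellow is just what you want.

At around two weeks, cut away the shoot and grain and move the callus to fresh induction medium at your usual temperature. Remove the shoot base too, so it doesn't regrow.

For infection, pick compact, nodular pieces about 2 to 3 mm across, leaving anything brown, watery or rooty. Give them three or four days on fresh medium beforehand so they're dividing well. Around 100 pieces is usually plenty for one Nipponbare construct.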